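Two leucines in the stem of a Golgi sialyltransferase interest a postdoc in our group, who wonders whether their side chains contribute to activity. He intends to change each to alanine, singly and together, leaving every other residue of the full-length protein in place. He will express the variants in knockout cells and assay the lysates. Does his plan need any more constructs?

Extra constructs are called for when a whole stem is exchanged for a flexible chain, because the chain's length can itself alter activity. Overexpressed human FUT8, for example, loses about half its activity per amount of enzyme with a glycine-serine linker of the native residue count, yet keeps all of it with one roughly half as long.

This plan changes at most two residues and leaves the rest of the stem where it is. The residue count stays the same and no flexible repeat goes in, so there is no linker choice to confuse the answer. Point substitutions are the proper tool for a question about particular side chains.

He should run the three variants beside wild type and empty vector in three independent transfections, subtract background, and divide each rate by the amount of enzyme on a quantitative blot. A reproducible drop can then be attributed to the substitution in the usual way. The plan can go ahead with no additions.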